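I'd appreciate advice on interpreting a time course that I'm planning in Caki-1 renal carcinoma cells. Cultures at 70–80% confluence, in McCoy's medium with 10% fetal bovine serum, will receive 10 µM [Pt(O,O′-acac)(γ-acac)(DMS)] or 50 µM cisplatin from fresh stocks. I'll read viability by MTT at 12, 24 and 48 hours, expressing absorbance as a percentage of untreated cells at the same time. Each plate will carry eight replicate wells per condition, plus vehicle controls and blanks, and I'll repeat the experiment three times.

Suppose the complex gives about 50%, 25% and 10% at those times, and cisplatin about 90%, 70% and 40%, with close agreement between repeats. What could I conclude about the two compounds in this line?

I'll start with the denominator, because untreated cells keep growing, and a falling percentage could reflect arrest as well as death. Starting at 70–80% confluence, though, the controls have limited room to expand. For arrest alone to give 50% at 12 hours, they would need to double in that time, and 10% at 48 hours would require a tenfold expansion. Neither is plausible for these Caki-1 cultures. Growth inhibition could explain a fair share of cisplatin's milder effect, particularly early on, but that wouldn't reverse the ranking.

I also wonder whether treated and untreated cells make the same amount of formazan per cell. A lipophilic platinum complex could disturb metabolism before killing, while cisplatin-arrested cells can enlarge and reduce more MTT, so these errors needn't cancel. They could exaggerate the early gap, and I wouldn't translate 50% at 12 hours into exactly half the cells being dead. To erase the difference at 24 and 48 hours, however, activity per surviving cell would have to differ roughly three- to fourfold between treatments. MTT reduction draws on cellular reducing power generally, and a progressive fall to a tenth of control is much more likely to reflect extensive cell loss than a hidden population of healthy cells.

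I would conclude that, under these conditions, the complex reduces MTT-measured viability faster and more strongly than cisplatin, despite a fivefold lower concentration. It reaches half of control at about 12 hours, whereas cisplatin does so between 24 and 48 hours. Greater cytotoxicity in Caki-1 is the reasonable reading. A numerical potency ratio would need dose–response curves, and these data alone don't identify the mode of death or show selectivity for tumour cells.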